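A microbiologist who boils spores naturally assumes that the liquid's ultraviolet absorbance measures the dipicolinic acid released. Yet mutants with almost none can read high, because unidentified material absorbs at the same wavelength. A buffer blank cannot account for signal that the sample itself brings along.

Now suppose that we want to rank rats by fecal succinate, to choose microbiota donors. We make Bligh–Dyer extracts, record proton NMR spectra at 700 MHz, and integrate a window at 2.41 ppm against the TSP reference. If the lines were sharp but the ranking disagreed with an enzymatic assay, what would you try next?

Notice that we credit one compound with everything in an interval. Anything else responding there gets counted, and unequally if samples differ. Our window corresponds to the ultraviolet wavelength, and a rat with little succinate could, like the mutant, look well supplied. We would choose the wrong donor.

Bligh–Dyer fecal extracts can retain broad, variable background at 1–5 ppm, which inflates integrals even beneath sharp lines. So overlay the spectra and look for baselines fanning apart. Then prepare fecal water from every rat and ultrafilter it. Rinse 3 kDa filters ten times to remove glycerol, spin at 14,000 × g for 30 minutes at 4 °C, and rank the animals on those filtrates.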